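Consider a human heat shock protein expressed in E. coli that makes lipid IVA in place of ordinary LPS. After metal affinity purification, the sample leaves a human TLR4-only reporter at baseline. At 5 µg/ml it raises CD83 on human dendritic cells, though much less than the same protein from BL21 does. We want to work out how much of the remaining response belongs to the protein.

Lysis releases protein, lipid IVA and bacterial lipoproteins together. As rough bookkeeping, response = background + protein effect + contaminant effect. Neither lipid IVA nor lipoproteins activate human TLR4, so the negative reading leaves the last term unknown.

To shrink that term, we need to capture the contaminants. Polymyxin B binds lipid A-type molecules, and lipoproteins associated with lipid IVA may follow it onto resin. This mechanism is unproven, but treatment can reduce activity substantially. Therefore, mix each milligram of protein, at 1 mg/ml in PBS, with 200 µl of twice-washed polymyxin resin for 8 hours at room temperature, then remove the beads.

To see what remains, we need cells responsive to the actual contaminants. Sensitivity to synthetic lipopeptide does not guarantee this, probably because CD14 amplifies their detection. Hence we use THP-1 NF-κB reporters with added CD14, TLR4 and MD2, read at 24 hours.

Losing protein also lowers signal, so we titrate treated and untreated samples at equal measured concentrations, seeking background at 5 µg/ml. Finally, reduction is not elimination, so crediting the protein requires a mammalian-expressed version or an identically processed empty-vector control.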